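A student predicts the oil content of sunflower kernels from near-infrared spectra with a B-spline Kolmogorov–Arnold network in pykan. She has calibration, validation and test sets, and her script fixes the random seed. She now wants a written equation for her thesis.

**If her network's score repeats to six decimals, will the equation repeat?**

Not necessarily. Symbolic conversion apparently amplifies rounding differences, so identical runs can yield matching equations or useless ones.

**What should she run?**

She should try about ten seeds and rerun at least three about six times each, saving every equation. Each needs a validation fidelity score, 1 − Σ(e − n)²/Σ(n − mean(n))², comparing equation predictions e with network predictions n.

**Can she avoid conversion?**

Yes. A network trained with Chebyshev edge functions is already a formula.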